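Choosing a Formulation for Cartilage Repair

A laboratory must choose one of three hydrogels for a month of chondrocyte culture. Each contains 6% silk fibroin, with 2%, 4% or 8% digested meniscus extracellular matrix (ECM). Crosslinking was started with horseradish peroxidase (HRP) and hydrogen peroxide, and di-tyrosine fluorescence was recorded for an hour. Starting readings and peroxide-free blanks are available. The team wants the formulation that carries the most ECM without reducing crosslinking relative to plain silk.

Such traces arise from two overlapping changes: di-tyrosine accumulates while the ECM's own fluorescence falls. The fall lasts roughly ten minutes and deepens with more peroxide. Because the reaction drives it, starting readings and peroxide-free blanks both miss it, and a good ECM-rich formulation could be wrongly rejected.

Before choosing, run the blends beside silk alone and 2%, 4% and 8% ECM alone, all with identical HRP and peroxide doses. Read before addition, just afterward, and at least every five minutes.

Subtract the starting fluorescence, F(0), to obtain S(t) for silk and B(t) for each blend. For each ECM concentration, locate the averaged trace's minimum, tmin. From then onward, calculate E(t) = F(t) − F(tmin), recording the drop D = F(0) − F(tmin) separately.

Compare B(t) with S(t) + E(t), remembering that the components may not be additive. If adding D to each blend's plateau changes the winner, fluorescence has not settled the choice. This check is rough because the loss within blends is unknown. Confirm that the chosen formulation gels before committing cells.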